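Finding no homogentisate in a dark brown bacterial culture, you might decide that its pigment comes from some other precursor. You could well be wrong. The compound can be plentiful as color first appears and then vanish, probably by oxidation, while browning continues. Whenever something is both produced and removed, a late sample can miss its high point. Keep that in mind for your project.

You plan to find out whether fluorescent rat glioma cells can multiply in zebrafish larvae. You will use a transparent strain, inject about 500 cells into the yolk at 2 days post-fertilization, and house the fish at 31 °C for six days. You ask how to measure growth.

It will be tempting to wait for the biggest tumor, much as one waits for the darkest flask. But tumor cells, like the precursor, can be removed as well as made, so a small final graft might wrongly persuade you that they never multiplied. B16 melanoma can swell for three days in yolk and then shrink abruptly, possibly under immune attack. That is grounds only for suspicion with your line.

You have no color change to tell you when to look, so image daily from injection onward. Sum area times mean fluorescence over all tumor sites, after confirming that it scales with cell number. Pilot a second location too, such as the brain, since yolk results conflict between labs and cells that grow elsewhere may stay flat or decline there. Report growth as peak over starting burden if a peak appears, and as final over starting burden otherwise.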